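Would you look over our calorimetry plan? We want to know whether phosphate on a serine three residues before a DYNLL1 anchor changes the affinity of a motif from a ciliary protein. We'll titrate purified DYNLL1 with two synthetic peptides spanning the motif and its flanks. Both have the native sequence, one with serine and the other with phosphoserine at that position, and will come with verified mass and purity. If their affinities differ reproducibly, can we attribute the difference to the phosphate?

Yes, you can. A site this close to an anchor causes trouble when alanine is used to stand in for the unphosphorylated residue. In human 53BP1, an alanine upstream of an anchor reduces DYNLL1 binding, probably by weakening the site directly. A comparison of that kind changes the side chain and the possibility of phosphorylation together.

Your peptides both keep the native serine and differ only by its phosphate. However much the serine itself contributes to binding, your unmodified peptide already gives the true unphosphorylated baseline. You need no alanine series or phosphatase arm to interpret the comparison.

Run the titrations as usual. Put the protein and both peptides in matched buffer, measure their concentrations accurately, and keep temperature and pH constant. Subtract the heats of dilution, fit each dissociation constant and repeat with independent preparations. Divide the phosphopeptide's constant by that of the unmodified peptide. A ratio above one means phosphate weakens binding, and a ratio below one means it strengthens binding. Report a reproducible difference as the effect of phosphorylation on this peptide's affinity for DYNLL1.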